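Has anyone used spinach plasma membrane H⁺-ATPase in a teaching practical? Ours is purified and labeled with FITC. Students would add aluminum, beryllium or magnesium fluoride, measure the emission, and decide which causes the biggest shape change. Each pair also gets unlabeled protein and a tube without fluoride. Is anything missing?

Swap aluminum for true E2P, made with 5 mM MgCl₂ and 5 mM phosphate, after confirming that your pump phosphorylates this way. Have students compare the direction and percent change of the beryllium and magnesium signals with that reference. Aluminum fluoride can quench FITC nonspecifically, faking a large shape change, and neither control combines dye with complex to reveal it. Teach that state from structures. This warning comes from the gastric pump, so test your complete mixtures on free dye and denatured labeled protein before class.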